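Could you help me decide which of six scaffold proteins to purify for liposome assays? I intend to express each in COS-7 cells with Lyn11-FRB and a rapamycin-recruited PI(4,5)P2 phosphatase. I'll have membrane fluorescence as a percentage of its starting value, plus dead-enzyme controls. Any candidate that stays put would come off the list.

Before dropping anyone, image each candidate with and without Lyn11-FRB, without rapamycin, at matched expression, total DNA and timing. Compare unnormalized 100 × M/(M + C), using mean membrane (M) and cytosolic (C) intensities. The anchor alone reduces localization of at least one protein in these cells, so yours need checking. Your percentages would erase that loss, and your controls would share it.

Where the anchor lowers the score, staying put is inconclusive. Keep that candidate listed until you have compared constitutively active 5-phosphatase IV, inactive enzyme and protein alone, all anchor-free, after 14 hours.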